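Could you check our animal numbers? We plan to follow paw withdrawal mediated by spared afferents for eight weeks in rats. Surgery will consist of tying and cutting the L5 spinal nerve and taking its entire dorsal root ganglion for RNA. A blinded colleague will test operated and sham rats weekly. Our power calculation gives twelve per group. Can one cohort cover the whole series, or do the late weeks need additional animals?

Observer bias is the usual concern in a long behavioral series, but your tester is blinded. What catches my eye is the reliance on one lesion for two months, since damaged nerves can rebuild their connections. After ordinary ligation, L5 sensory axons can circumvent the knot and regain the paw in three to four weeks, so late responses can't simply be called spared.

That regrowth needs living sensory cell bodies, and yours will have left the rat with the ganglion. There will be no L5 ganglion neurons to reconnect skin and cord, at week eight or any other time. Run the single cohort of twelve per group, and analyse the weekly thresholds as repeated measures.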